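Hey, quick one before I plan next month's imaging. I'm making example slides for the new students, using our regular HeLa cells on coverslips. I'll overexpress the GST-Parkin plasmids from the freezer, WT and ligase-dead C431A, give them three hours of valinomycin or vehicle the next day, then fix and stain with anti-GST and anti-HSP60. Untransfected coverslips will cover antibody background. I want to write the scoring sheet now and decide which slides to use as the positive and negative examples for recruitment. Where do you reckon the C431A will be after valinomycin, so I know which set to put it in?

What would I normally expect? Valinomycin depolarizes mitochondria, and PINK1 builds up on them. PINK1 phosphorylates ubiquitin, which binds Parkin. Active Parkin then adds more ubiquitin and creates more docking sites. C431A cannot drive that loop. So it usually stays largely cytosolic.

Could endogenous Parkin do the work for it? That is unlikely, since HeLa cells have little or none. Is three hours too short? No, it should be ample for WT. Could antibody background fool me? Your untransfected coverslips cover that.

Does the mutant still have something to bind? Yes. Other ligases leave some ubiquitin on the outer membrane, and PINK1 can phosphorylate it. C431A keeps its phosphoubiquitin binding site. A single Parkin molecule just seems to hold those sparse sites too briefly to accumulate much.

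But is your construct a single molecule? Probably not, because GST forms stable dimers. Each dimer would carry two Parkins and two binding sites. When one lets go, the other can hold on. That could greatly lengthen its stay on mitochondria. Overexpression would favor binding too. So the tag may substitute for the feedback that the mutant lacks. How sure am I? I am sure about dimerization, but much less sure that the sites are dense enough for two-handed binding. I am inferring the outcome from the mechanism.

My bet, with modest confidence, is that GST-C431A will be at least partly on mitochondria after valinomycin, overlapping HSP60. It may be weaker than WT, with less mitochondrial clustering. I would keep it out of the negative set. Use WT with valinomycin as your positive and WT with vehicle as your negative. Leave C431A unassigned on the scoring sheet until you have looked at one stained pair.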